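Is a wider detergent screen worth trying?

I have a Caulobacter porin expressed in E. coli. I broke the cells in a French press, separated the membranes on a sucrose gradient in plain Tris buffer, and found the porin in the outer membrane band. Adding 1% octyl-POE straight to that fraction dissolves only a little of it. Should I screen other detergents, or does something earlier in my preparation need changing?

Yes, run the screen. The earlier step to suspect would be a sarkosyl wash, which can leave a recombinant porin resistant to detergents that otherwise dissolve it. You separated your membranes on sucrose, so octyl-POE was the first detergent they met and that explanation does not apply.

Try equal portions with LDAO, SB3-14, Elugent and a higher concentration of octyl-POE. After overnight mixing in the cold, ultracentrifuge and compare matched supernatants and pellets by blotting. Pick a condition that recovers folded protein and is compatible with your later steps, including any tag cleavage.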